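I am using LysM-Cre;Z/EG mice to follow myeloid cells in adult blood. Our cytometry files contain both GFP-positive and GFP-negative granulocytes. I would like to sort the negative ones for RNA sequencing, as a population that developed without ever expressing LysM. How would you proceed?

First cross LysM-Cre to ROSA26-YFP, because Z/EG can stay unrecombined in Cre-exposed blood cells. Changing only drivers preserves reporter blind spots. In postnatal olfactory tissue, CAG-CAT-EGFP can label neighbours but skip neurons under P0-Cre or Wnt1-Cre, while P0-Cre;ROSA26-lacZ marks some.

Before sequencing, require near-complete adult granulocyte labelling with an early Cre, testing expression, and with an independent Cre acting at LysM's stage, testing recombination. Passing the early control alone is insufficient. Outcomes vary between labs, so verify this in your animals.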